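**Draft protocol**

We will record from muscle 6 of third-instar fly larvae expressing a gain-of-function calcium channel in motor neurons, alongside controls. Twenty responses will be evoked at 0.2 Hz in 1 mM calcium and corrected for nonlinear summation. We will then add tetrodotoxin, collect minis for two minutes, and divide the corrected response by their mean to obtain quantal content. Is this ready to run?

**Comments**

Most reviewers would ask whether large potentials sum nonlinearly, but your correction already covers that.

My concern is that one observed event is being equated with one unit. A detector that cannot split a bundle assigns all its contents to a single member, so totals convert into too few members. Candida yeast that fail to separate after division do this in a cytometer, giving low counts and excess signal per cell.

Your minis are the possible bundles. With strong gain-of-function alleles they can remain inflated, probably by multivesicular release, although tetrodotoxin or calcium-free saline removes the giant ones. If yours behaves this way, you may underestimate mutant quantal content by roughly 40%, which could conceal increased release. Replace the tetrodotoxin stage as follows.

1. Lower calcium to 0.14 mM, then adjust each genotype separately until about 80% of stimuli fail. Mutants may need 0.1 mM or less.
2. Stimulate well above nerve threshold until you have about 100 responses at the expected latency.
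3. Plot their amplitudes and take the centre of the first peak above failures as quantal size.
4. Check that resting potential and input resistance are comparable between salines, and divide the corrected 1 mM response by this value.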